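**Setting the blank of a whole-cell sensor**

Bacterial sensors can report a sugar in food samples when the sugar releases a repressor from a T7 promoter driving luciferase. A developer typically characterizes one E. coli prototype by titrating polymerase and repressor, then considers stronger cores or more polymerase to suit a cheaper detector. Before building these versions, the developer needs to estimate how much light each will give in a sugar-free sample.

Do not carry over the prototype's blank. Even saturating repressor leaves a leak proportional to x = T/K_A, the polymerase level divided by the core's activation constant. Model light output at active repressor level R as:

G = β + αx^m / [1 + x^m + (R/K_R)^n] + δx

Fit α, background β, K_A and m without repressor. A repressor titration then gives K_R, n and δ = (floor − β)/x. Reuse these for the same operator arrangement, changing only x. Tenfold more drive raises the lowest achievable blank roughly tenfold above background. Confirm this with another core and polymerase level.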